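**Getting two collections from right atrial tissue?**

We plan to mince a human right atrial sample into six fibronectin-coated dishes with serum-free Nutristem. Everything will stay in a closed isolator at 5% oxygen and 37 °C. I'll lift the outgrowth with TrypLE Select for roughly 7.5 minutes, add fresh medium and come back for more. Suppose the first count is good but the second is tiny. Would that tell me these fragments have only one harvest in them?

**Best answer**

No, and I would change the plan before you start. With human atrial explants in your setup, a normal first harvest followed by very little is what plain refeeding produces. Later outgrowth is sparse or clumped, and yields fall severely. Putting fresh fibronectin on the dish gives a robust second harvest.

The appearance is misleading because you only see a sheet of outgrowth when cells stay on the surface. They can keep coming out of a fragment, then seem to lose their hold and retreat into it. You could easily throw away tissue that is still releasing cells.

For all six dishes, do this:

1. Have fibronectin ready at 10 µg/mL in saline on the day of the first harvest.
2. Lift and collect the outgrowth as planned, retaining the explants.
3. Right after collection, apply the fibronectin to the culture surface for 30 minutes.
4. Remove it and add complete serum-free Nutristem.
5. Carry on culturing in the isolator, then take your second harvest and count it.

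Step 3 is the one that matters most. Don't drop it because the first outgrowth looked beautifully attached, since good early attachment is entirely compatible with a later collapse. If you find aggregates or empty plastic around the fragments, think of an adhesion problem before reaching for the waste bag.

The likeliest explanation is that TrypLE takes the coating off with the cells and serum-free medium doesn't put it back. It could instead be something else about isolator culture that weakens attachment, but you would reapply fibronectin in either case.

If you go on to a third collection, another recoat is reasonable, though the benefit is only established through the second. A dish needed for just one harvest can skip the step. You want two, so recoat all six as soon as the first cells are collected.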